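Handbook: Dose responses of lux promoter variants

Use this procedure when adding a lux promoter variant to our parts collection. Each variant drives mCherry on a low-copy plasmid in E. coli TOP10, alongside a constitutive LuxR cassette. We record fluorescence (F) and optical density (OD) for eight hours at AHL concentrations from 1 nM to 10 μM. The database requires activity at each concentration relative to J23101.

The customary design gives the reference every treatment that the variant gets. However, LuxR plus AHL can repress J23101, even at 10 nM, and high doses can inflate the resulting ratios severalfold.

1. Match the reference's backbone, reporter, ribosome binding site, promoter junction and LuxR cassette to the variant's, because each can affect output.
2. Add only solvent to the normalization wells. This is the essential step, since it leaves LuxR unactivated.
3. Subtract backgrounds and average S = (dF/dt)/OD during exponential growth to obtain synthesis per cell.
4. Enter Relative Promoter Units as S(variant at each dose)/S(solvent reference). A fixed denominator preserves the curve's shape.
5. For diagnosis only, grow J23101 with neither component, each alone, and both. With LuxR present, the repressed fraction is 1 − S(with AHL)/S(without AHL). Measure it yourself, because supporting evidence is narrow and growth can look normal.
6. Treat a PlacIQ reporter likewise. If it also falls, suspect a global effect.
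7. Record the reference's LuxR and AHL status so that entries remain comparable.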